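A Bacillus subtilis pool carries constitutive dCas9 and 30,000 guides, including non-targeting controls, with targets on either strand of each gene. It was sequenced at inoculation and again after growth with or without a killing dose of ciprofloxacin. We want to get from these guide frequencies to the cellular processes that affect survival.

A guide's untreated frequency scales as 2^(−cg), where c is its fractional growth cost and g counts control doublings. For coding-strand ribosomal guides, c approaches one, leaving nothing to measure. Template-strand guides repress mildly and persist, yet dosage sensitivity still gives them a phenotype. It follows that they are the usable partial loss-of-function alleles, and averaging strands would bury them in noise. Calculate their log2(stressed/untreated) separately and compare the ribosomal class with non-targeting controls. Reduced translation predicts a positive shift. Because unequal doublings can also produce one, verify protection in this species by counting colonies.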